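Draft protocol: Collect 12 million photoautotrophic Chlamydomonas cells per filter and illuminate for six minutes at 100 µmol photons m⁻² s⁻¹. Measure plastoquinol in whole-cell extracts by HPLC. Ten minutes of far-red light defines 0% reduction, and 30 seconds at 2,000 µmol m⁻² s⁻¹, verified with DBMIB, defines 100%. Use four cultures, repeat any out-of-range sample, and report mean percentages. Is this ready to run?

Comments: Not quite, because a scale set in seconds is being applied to an exposure of minutes. Short calibrations count the material that responds promptly, and miss any that joins in later.

Here the latecomer is probably stored plastoquinone, exchanging with the photoactive pool. Your samples may well land above the scale, so repeating them until they fit would select low readings and understate reduction.

A 30-second reference sets no upper limit in this alga, even with DBMIB verification. Expect it to reduce roughly half of all plastoquinone, while just five minutes of your treatment light can reduce roughly two-thirds. Please amend the draft as follows.

1. Treat half of each extract with 5 mM NaBH₄, and calculate F, the reduced fraction of the total, as untreated over treated plastoquinol signal.
2. Make F the primary result, alongside both references and the lighting details.
3. Label the normalized percentage as an index that can exceed 100%, and delete the rule about repeats.
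4. If samples overshoot, run a time course and follow total plastoquinone per cell, to test for gradual recruitment or synthesis.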